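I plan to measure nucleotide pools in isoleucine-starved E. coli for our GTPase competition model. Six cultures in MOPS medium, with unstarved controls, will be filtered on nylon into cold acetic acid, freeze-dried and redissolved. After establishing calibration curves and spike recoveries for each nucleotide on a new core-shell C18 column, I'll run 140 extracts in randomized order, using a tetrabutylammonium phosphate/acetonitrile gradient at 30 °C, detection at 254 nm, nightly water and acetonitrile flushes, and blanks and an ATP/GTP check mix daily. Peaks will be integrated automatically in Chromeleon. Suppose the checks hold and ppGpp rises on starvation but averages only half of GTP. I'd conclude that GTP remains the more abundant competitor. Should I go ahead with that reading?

The conclusion rests on a ratio of two absorbance peaks, so I am looking for anything that could shrink ppGpp or enlarge GTP selectively. Both carry guanine and absorb similarly at 254 nm, and each has its own calibration. Hydrolysis in acid and losses on nylon or during drying are plausible, but spikes carried through the preparation address them. An unrelated compound could hide under GTP, although it would have to supply about half the peak to erase this difference, which seems a less likely explanation.

What bothers me more is that ppGpp performance was established only while the column was new. Over 140 extracts and repeated flushes, the column can accumulate metals and sample residue or lose bonded phase. With two pyrophosphate groups, ppGpp is especially prone to metal binding and tailing. Phosphate in the eluent reduces this without guaranteeing protection. A late, broadening peak can then lose much of its area to an automatic baseline while ATP and GTP still look acceptable. The daily mix therefore does not test the compound most likely to fail.

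If ppGpp actually matched or exceeded GTP but was increasingly undercounted, I could still see a rise on starvation, clean blanks, passing checks and an average ratio of one half. Randomization protects the comparison between treatments, but it spreads this loss across the samples without removing it from the mean. Helpfully, it also means that a downward trend with injection order would point to the analysis.

I would hold off on that reading, because I consider selective ppGpp loss a credible risk, though far from certain. I would add a freshly thawed ppGpp standard at a sample-like concentration to the daily checks, and inspect the starved samples' ratios and integrated peak shapes against injection order. If the response holds throughout, I would be fairly confident that GTP is more abundant at the sampled times. If it falls, the affected extracts need rerunning on a restored, recalibrated column.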